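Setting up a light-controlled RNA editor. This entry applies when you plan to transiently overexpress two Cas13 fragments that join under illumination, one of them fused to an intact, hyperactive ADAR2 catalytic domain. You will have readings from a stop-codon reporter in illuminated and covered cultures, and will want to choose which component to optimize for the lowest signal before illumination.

Overexpressed ADAR2 E488Q/T490A restores some stop-codon reporter signal without any guide or Cas13, and new guides cannot remove that contribution.

1. Transfect the reporter with only the deaminase-bearing fragment and no guide, keeping deaminase expression comparable. This isolates unguided activity.
2. Compare it with the reporter alone and the complete editor in darkness, because guides and split sites also affect background.
3. If it reproduces most of the leak, compare deaminase variants in light and darkness, since quieter ones also give less induced signal. Keep one only if enough induced editing remains.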